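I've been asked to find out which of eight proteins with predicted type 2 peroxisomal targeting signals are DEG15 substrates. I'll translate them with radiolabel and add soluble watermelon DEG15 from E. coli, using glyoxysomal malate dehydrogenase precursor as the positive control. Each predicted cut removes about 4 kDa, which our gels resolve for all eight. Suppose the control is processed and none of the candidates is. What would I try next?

A shift too small to see would be the obvious fear, but our gels can separate all the expected products.

What bothers me is that eight negatives would rest on one positive. A control vouches for an assay only if it demands as much as the samples do. If it responds to a cruder activity than they require, it goes on working after the activity I care about has gone.

And malate dehydrogenase is known to be undemanding. Its junction yields the mature product with an unrelated protease, or with DEG15 in its general protease mode. My control could look perfect with a batch incapable of specific processing, and I'd cross real substrates off the list. Trying more candidates would only lengthen the list of doubtful negatives.

So that band can't certify native processing, and my next experiment has to test the enzyme. I'll use two established substrates, the thiolase and glyoxysomal citrate synthase precursors, mixing 10 µL of each with 10 µL of freshly purified DEG15. They'll get three hours and overnight at 30°C, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Both must give clean mature-sized products that buffer and inactive enzyme don't. I should be ready for every bacterial batch to fail, cofactors or not. If so, I'll record the candidates as untested, obtain plant-derived dimer, and hold it to the same two precursors before repeating the screen.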